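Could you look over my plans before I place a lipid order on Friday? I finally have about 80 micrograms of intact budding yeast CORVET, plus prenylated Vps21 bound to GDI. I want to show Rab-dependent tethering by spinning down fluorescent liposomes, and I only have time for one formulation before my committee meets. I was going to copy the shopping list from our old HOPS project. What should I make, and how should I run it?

Order enough long-chain PI3P for 10 mol%. That is the decisive change, since the 1–2 mol% typical of HOPS recipes can leave good CORVET looking inactive.

1. Combine, by moles, 10% PI3P, 18% soy PI, 8% ergosterol, 1% diacylglycerol and 1% fluorescent PE with four dilinoleoyl lipids: 37.6% PC, 18% PE, 4.4% PS and 2% PA. Only PC shrinks to make room. Resist economizing with PC/PE alone or palmitoyl-oleoyl stocks, as both fail despite high PI3P.
2. Extrude to 100 nm and add one Vps21 per 1,000 lipids. Give it 30 minutes at 30 °C with 1 mM GTP and 20 mM EDTA, then add 25 mM magnesium chloride.
3. Hold 0.17 mM lipid with 100 nM CORVET at 27 °C for 10 minutes, alongside tubes lacking CORVET or Rab.
4. Read fluorescence, spin at 2,500 × g for 5 minutes, and read the supernatant. Report 1 − (after / before).

This level is workable, but nobody should call it an optimum on the slim evidence available. Titrate around it after your meeting.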